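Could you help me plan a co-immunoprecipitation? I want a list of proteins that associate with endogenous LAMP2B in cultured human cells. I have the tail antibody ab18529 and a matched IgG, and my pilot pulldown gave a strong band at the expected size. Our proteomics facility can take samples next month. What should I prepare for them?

Most people would submit the antibody and IgG eluates and call every enriched protein a LAMP2B partner. The flaw is that ab18529 can also bring down plenty of LAMP2A, so its companions, such as CD63 and Alix, may be enriched too. Peptides from the shared luminal domain won't tell you which isoform you caught.

Before booking the instrument, run anti-LAMP2B, anti-LAMP2A (ab18528), pan-LAMP2 and IgG pulldowns on equal amounts of lysate. Blot them all for each isoform, CD63 and Alix. Look above all for LAMP2A in your LAMP2B sample. Support for this cross-reaction is only qualitative, from one cell line, so judge your own vial.

If LAMP2A is there, prepare your samples from exon 9A knockout cells, checking that they still express LAMP2B and any candidates you pursue. Keep the hits that remain in those cells and drop out of a LAMP2B-null control.

If you cannot edit cells in time, submit an anti-LAMP2A pulldown alongside. Proteins favoring anti-LAMP2B are then candidates, shared proteins stay unassigned, and your report should state that the antibody recovers both isoforms.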